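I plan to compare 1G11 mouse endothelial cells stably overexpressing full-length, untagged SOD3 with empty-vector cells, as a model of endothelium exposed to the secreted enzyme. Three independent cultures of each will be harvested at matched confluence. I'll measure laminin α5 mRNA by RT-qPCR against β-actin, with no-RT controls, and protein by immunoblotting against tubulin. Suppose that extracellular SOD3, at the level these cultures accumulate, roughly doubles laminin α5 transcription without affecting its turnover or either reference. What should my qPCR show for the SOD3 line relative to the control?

The detail that matters is that your SOD3 is full-length and untagged, so it keeps both its signal peptide and its C-terminal heparin-binding region. With any overexpressed protein, I would ask whether some ends up in the wrong compartment and alters transcription from there. Here, the signal peptide directs it into the endoplasmic reticulum as it is made, and from there it is secreted and can bind cell-surface heparan sulfate and matrix. Some will be inside the cell in transit or after reuptake, as happens with normal SOD3. To change your result, a misplaced pool would have to be substantial and have its own effect on laminin α5, comparable to the doubling. Nothing in this construct suggests that, so the line is a reasonable model of exposure to secreted enzyme.

Your qPCR should show about twice as much laminin α5 mRNA in the SOD3 line as in the control. Steady-state mRNA is set by synthesis divided by decay, and stable lines will have had time to reach the new level.

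With amplification efficiencies near 100%, laminin α5 should cross threshold about one cycle earlier for equal input, while β-actin stays the same. That gives a ΔΔCt of about −1 and a relative expression of about 2, with some scatter among your three cultures. The no-RT controls should be negative or come up many cycles later.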